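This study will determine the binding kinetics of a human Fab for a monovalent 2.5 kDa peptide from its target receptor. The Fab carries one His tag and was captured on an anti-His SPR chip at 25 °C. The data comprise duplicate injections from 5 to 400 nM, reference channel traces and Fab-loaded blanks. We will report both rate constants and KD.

Fit the phases separately instead of globally if double-referenced curves increasingly sag or end below baseline as concentration rises, and reference binding is excluded. Antigen binding can apparently release Fab, which blanks cannot correct, and slight losses badly distort a light peptide's signal.

Truncate association before the downturn, fit R = Req × (1 − exp(−kobs × t)), and obtain ka from the slope of kobs against molar concentration. Fit dissociation to R = A × exp(−kd × t) + offset, permitting negative offsets. Report KD = kd/ka. Because this workaround is unvalidated, confirm that estimates survive shifted fitting windows.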